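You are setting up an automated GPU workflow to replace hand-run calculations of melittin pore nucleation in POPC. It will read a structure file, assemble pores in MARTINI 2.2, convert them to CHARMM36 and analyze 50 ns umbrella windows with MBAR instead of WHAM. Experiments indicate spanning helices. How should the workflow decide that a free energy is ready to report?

Require a comparison of secondary structure assignments as well as convergence. Whatever the estimator, these windows retain their starting structures, so a crystal-derived kink gives roughly 25 kJ/mol more than a continuous helix in cholesterol-free POPC while both look converged. Default to the helix, but don't treat its lower value as proven. Since outcomes vary between labs, have the workflow check yours by computing three independent profiles per assignment under identical conditions. Release the helical value when they match within replica error, and release both, marked as dependent on preparation, when they don't.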